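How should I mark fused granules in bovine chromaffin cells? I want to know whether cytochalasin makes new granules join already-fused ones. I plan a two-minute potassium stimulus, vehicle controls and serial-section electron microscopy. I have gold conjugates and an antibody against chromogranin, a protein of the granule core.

Decide first whether your marker will touch its target while the cell is using it, since a probe can then reshape what it reveals. MitoTracker Red can make living plant mitochondria look elongated, for reasons still unsettled.

Your antibody might hold cores in their openings, and alongside cytochalasin it could exaggerate the drug's effect. That is untested here, but endothelial Weibel-Palade bodies give grounds for suspicion. Actin disruption alone leaves them open for minutes without extra cumulative fusion. Add antibody against their von Willebrand factor cargo and it soars, probably because trapped cargo stalls clathrin-mediated retrieval.

So fix first, then label without permeabilising, checking that enough core remains to stain. If you need live antibody, run drug and vehicle both with and without it, and trust the antibody-free comparison of granule contacts.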